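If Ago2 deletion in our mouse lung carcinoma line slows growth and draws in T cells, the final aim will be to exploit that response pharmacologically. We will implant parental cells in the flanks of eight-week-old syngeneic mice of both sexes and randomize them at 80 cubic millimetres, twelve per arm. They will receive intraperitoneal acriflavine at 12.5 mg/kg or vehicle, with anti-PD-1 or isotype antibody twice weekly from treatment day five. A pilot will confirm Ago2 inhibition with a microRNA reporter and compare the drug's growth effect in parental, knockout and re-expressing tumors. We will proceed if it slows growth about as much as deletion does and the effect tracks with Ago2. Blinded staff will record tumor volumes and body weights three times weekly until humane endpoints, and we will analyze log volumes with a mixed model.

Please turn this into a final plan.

Acriflavine's lack of selectivity is the obvious objection, since it also inhibits HIF-1 and intercalates into DNA. The pilot already answers much of this. A drug acting mainly through those routes should also slow knockout tumors, whereas an Ago2-dependent effect should fade in the knockout and return with re-expression. Randomization at a set volume, blinding and the four factorial arms likewise leave little room for allocation or measurement bias.

The remaining gap is that the aim depends on T cells, while the decision to proceed depends on growth. Deletion removes the whole protein from the day of implantation, whereas the drug partly inhibits it in an established tumor and also reaches the host's lymphocytes. Acriflavine could slow tumor cells through Ago2 and shift the reporter while failing to recruit T cells, or even suppressing their proliferation. The pilot would then pass with little for anti-PD-1 to act on. Results on such a mismatch between drug and deletion differ between labs, and I would not call this the likeliest outcome, but it is credible and can be checked without extra mice.

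Toxicity could also slow growth at this substantial dose, although body weights and the knockout comparison should expose that. The dosing frequency is unstated, however, and the pilot's conclusions will hold only for the schedule it uses.

Run the pilot with CD8 staining added on size-matched drug and vehicle tumors, and proceed only if the existing criteria are met and treatment raises T-cell density in parental tumors. Write the pilot's tolerated schedule into the main protocol unchanged. Then randomize mice of both sexes at 80 cubic millimetres, twelve per arm, to 12.5 mg/kg acriflavine or vehicle, with anti-PD-1 or isotype twice weekly from day five. Keep the blinded measurements and humane endpoints, and use the mixed model's drug-by-antibody-by-time term to judge whether the combination exceeds the separate effects.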